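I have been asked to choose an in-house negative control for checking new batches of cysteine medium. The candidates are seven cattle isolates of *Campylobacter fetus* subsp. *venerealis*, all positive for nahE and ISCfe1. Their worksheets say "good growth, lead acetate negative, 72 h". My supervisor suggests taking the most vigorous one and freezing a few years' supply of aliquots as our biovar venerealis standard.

I need a strain that cannot make H₂S from cysteine, and these worksheets show only that none was seen in three days. About a fifth of intermedius isolates would earn the same entry, and vigour is no safeguard. If I bank one of those, it may blacken a strip later and make us reject perfectly good medium.

I will regrow all seven in cysteine medium with fresh strips, sealed and microaerobic at 37 °C, beside a known intermedius strain and an uninoculated tube to watch for contamination. I will look at 72 hours but decide nothing about negatives until day five, by which time most slow producers show. Any candidate that blackens its strip is out.

The survivors then get the L-cysteine transporter PCR. I will bank only one that gives the 310 bp venerealis product. A 714 bp product means intermedius, however clean the paper looks.

The five-day cutoff has little validation behind it, so I will file both readings with the band sizes to see how it performs here.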